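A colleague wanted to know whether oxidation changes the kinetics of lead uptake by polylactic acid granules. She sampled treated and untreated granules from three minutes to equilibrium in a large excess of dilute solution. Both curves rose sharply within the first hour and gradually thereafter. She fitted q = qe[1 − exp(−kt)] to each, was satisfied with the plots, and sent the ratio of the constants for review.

The sharp first-hour rise ahead of a long tail deserves attention, because developing diffusion layers produce just that shape. Her equation has only one timescale, so it accommodates the burst by exaggerating k. Tidy plots do not exclude a severalfold error. Nor will taking a ratio cancel it, since oxidation may change the burst enough to invert the comparison.

She should refit both series to q = qe − (qe − q0)exp(−kt), allowing q0 to vary and deleting (0,0). Leaving that point in would undo much of the correction.

Having sampled the burst, she should then fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] by integration from q(0) = 0. The refit supplies starting values for qe and k, the earliest slope supplies r0, and the relaxation time τ needs several trials. All must stay positive.

If the solutions are stable and remove systematic early deviations, she should base her ratio on them. If the data favour neither model, her conclusion about oxidation should reflect the range they allow.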